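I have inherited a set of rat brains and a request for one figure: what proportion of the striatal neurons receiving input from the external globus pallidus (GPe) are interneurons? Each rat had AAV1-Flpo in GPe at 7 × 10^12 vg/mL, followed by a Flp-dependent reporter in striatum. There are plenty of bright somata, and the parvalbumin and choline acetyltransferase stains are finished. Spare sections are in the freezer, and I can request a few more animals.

Pallidal boutons are roughly five times denser in matrix than in striosomes, while striatal cells projecting to GPe populate both evenly. I need that difference because AAV1 also moves retrogradely. Spiny neurons labeled that way would swell my denominator and depress the interneuron percentage.

The huge striatopallidal projection doesn't doom these brains, as this preparation appears to label mostly recipients. Still, other labs report mixed outcomes, so I'll check ours.

I'll put 5% FluoroGold into the same GPe site in comparison rats, at least four days before perfusion. Separately I'll label GPe axons, confirming that their boutons contain VGAT rather than VGluT1 or VGluT2. Using mu-opioid receptor staining, I'll pair striosomes with equal adjacent matrix areas inside the reporter's spread and calculate matrix/(matrix + striosome) per rat.

If viral somata resemble FluoroGold, I can't call them recipients. If they shift strongly toward the boutons, I'll calculate interneuron percentages among putative recipients, quoting (1 − viral fraction)/(1 − tracer fraction) as a rough contamination ceiling. That assumes FluoroGold mimics retrograde AAV1 and the reporter works equally in both compartments, so I'll also verify that a constitutive reporter with the same capsid labels striosomes.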